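The β-galactosidase stain is meant to identify senescent cells, which have stopped dividing. It relies on an enzyme in lysosomes. After a day of the lysosome inhibitor bafilomycin, staining can be nearly absent a week later, probably because that enzyme remains disrupted. Yet the cells still look senescent.

The general point is that a treatment can break the means of detection and leave the phenomenon standing.

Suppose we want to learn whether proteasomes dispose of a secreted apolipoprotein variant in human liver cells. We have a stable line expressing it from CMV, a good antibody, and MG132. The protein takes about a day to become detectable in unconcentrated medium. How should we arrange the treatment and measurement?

It is tempting to dose heavily and wait a day. But our band needs continuing synthesis just as the stain needs its enzyme, and MG132, like bafilomycin, disturbs much of the cell. Reduced synthesis could conceal real protection from degradation.

A constitutive promoter cannot be trusted to prevent this. In chicken hepatoma cells, prolonged high-dose MG132 can lower CMV-driven mRNA and deplete protein severalfold in cells and medium alike. The reason is unknown, so treat it as a possibility to test in your line. Concentrate the medium so that you can collect earlier. Try 1–10 µM for 2–8 hours against vehicle, blot both fractions, and measure transgene mRNA throughout. Choose the gentlest condition that accumulates polyubiquitin with transcript and viability intact.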